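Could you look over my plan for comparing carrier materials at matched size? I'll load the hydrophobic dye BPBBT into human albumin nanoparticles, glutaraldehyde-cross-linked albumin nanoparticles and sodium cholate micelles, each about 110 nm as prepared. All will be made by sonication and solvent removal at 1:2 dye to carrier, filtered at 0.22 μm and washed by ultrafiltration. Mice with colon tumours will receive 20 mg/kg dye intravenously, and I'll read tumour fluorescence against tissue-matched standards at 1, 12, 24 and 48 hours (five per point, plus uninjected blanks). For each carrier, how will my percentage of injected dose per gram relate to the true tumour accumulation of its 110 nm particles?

The 110 nm cholate micelles catch my eye. Ordinary cholate micelles are only a few nanometres across, so yours are probably dye aggregates coated with cholate. Would that coat survive injection? A 20 g mouse gets 0.4 mg of dye and at most about 0.8 mg of cholate, giving roughly 1 mM in blood against a critical micelle concentration of around 10 mM. Albumin also binds cholate, so I'd expect the coat to leave, and the dye to clump or move onto plasma proteins and lipoproteins.

The uncross-linked albumin particles may also come apart into much smaller dye–albumin complexes, while the cross-linked ones are likeliest to stay intact. The size change therefore differs between arms and won't cancel, and it could be well under way before your first reading.

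Your percentage of injected dose per gram follows the dye, whatever carried it there. For cross-linked albumin, it may approximate particle accumulation, provided the dye stays inside. For uncross-linked albumin, it probably overstates intact particle delivery, and for cholate it may bear almost no relation to the original particles. BPBBT's brightness also depends on binding and aggregation, which tissue-matched standards won't necessarily reproduce.

Before using mice, I'd incubate each preparation in serum at 37°C at the expected dilution, then follow brightness and use size-exclusion chromatography to see where the dye travels. Unless all three stay intact, report this as dye delivery by three formulations, without claiming matched size.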